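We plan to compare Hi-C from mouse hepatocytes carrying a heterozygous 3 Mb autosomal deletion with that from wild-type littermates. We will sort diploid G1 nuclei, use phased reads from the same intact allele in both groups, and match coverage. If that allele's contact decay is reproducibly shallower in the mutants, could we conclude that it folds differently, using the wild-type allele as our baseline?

Cell-cycle differences are the usual suspect for a changed slope, but your G1 sort deals with them.

The design does use one member of a pair to represent a copy on its own, which can mislead when the two normally hold each other in shape. In flies, where homologs lie together, models predict that separation alone gives shallower decay, probably because the freed fibre flexes more. Interpreting a shift there calls for a pairing control.

Mouse liver homologs, however, normally occupy separate territories. The wild-type allele already folds without a partner alongside, so the deletion has no such support to remove.

Your baseline is therefore sound, and you need no unpairing simulation. Balance and fit both groups identically. If the shift exceeds the variation among animals, report altered folding of the intact allele, leaving its molecular cause open.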